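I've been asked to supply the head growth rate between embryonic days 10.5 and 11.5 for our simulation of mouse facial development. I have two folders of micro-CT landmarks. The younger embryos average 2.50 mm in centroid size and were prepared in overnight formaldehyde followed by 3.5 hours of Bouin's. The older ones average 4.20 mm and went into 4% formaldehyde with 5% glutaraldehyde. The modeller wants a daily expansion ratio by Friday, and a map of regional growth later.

Dividing 4.20 by 2.50 gives 1.68, but age and fixative change together here. Bouin's can remove a little over a quarter of a young head's linear size, whereas glutaraldehyde mixtures remove about 2–8%. I would be feeding that difference into the simulation as growth. A blanket 10–20% correction would simply cancel out of the ratio.

Each folder needs dividing by its own retained fraction. For the younger heads I get 2.50 / 0.735, or about 3.4 mm. For the older heads, allowing for fixation and scanning, I get 4.20 / 0.92, or about 4.6 mm. The ratio is then near 1.34, so the apparent growth halves. These are already lengths, and I take no cube root.

How far can I trust this? The factors have a slender basis in two-dimensional images at day 10.5. I'm assuming equal shrinkage along each axis and stretching one factor to an older stage. Labs also disagree about these effects, so we need our own check.

I'll request fresh litters at both ages, divide each between the fixatives, and count tail somites. I'll photograph each embryo submerged and identically posed after dissection, fixation and scanning. With matching landmarks, each step's mean centroid size over the fresh mean gives my divisor. I'll also reposition and remeasure about ten on separate days, to see whether handling alone could explain the changes.

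The regional map has to wait for that. Rescaling won't repair Bouin's distortion, and even the older heads, with their size largely intact, could have deformed if scanned in air. I'll superimpose the calibration landmarks, regress out somite stage, and calculate every embryo's Procrustes distance from its own fresh shape.

On Friday I'll send a provisional ratio of about 1.3, together with both measured means, both factors and the rounded fresh sizes.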